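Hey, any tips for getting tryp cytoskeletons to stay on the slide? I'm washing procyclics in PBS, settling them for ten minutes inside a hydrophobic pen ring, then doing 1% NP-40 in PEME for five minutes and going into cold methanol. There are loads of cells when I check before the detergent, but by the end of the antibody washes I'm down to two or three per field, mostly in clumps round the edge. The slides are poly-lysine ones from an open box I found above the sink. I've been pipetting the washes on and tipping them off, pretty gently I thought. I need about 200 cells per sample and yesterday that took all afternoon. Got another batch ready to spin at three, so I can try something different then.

I'd blame the slides first. Poly-lysine slides left open get dusty and greasy, so cells settle but lift off once detergent goes on. For three o'clock, use a fresh box or coat your own: clean with ethanol, cover with 0.01% poly-L-lysine for 10 to 15 minutes, rinse with water and dry. Let the pen ring dry fully too.

Spin at about 800 g for five minutes and wash twice in PBS, because leftover serum protein competes for the surface. Resuspend thoroughly at roughly 10 million cells per ml, put 50 µl in each ring and settle for 15 minutes in a humid box. Rinse once before checking them, so you're only seeing cells that have actually stuck.

Cut the extraction to 0.5% NP-40 in PEME for about a minute, and check by phase that the cells have become ghosts. Stop tipping, since the retreating liquid can drag cytoskeletons to the edge. Instead, add at one side of the ring while drawing off at the other, always leaving a thin film. Lower the slide slowly into methanol at minus 20 °C for 20 minutes, then rehydrate in PBS. Do the antibody washes in a Coplin jar, three times for five minutes without shaking, and don't let the spots dry.

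If you can, run an old and a fresh slide side by side, and look after the detergent, the methanol and the first wash. Loss at the detergent step points to the coating or extraction, while later loss points to handling. At 15 to 20 cells per field, you'll only need about a dozen pictures.

If they still come off, add ten minutes in 2 to 4% formaldehyde after extraction, provided your antibody tolerates it. You could also extract in a tube and cytospin the cytoskeletons onto the slide. I'd make one formaldehyde slide today as insurance.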